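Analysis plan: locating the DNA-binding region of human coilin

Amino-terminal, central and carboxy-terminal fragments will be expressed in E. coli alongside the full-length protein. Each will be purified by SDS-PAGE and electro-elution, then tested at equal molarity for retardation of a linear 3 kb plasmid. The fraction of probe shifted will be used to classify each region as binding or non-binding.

Classification will use fragments digested with RNase before probe addition, because coilin purified this way retains bacterial RNA that suppresses shifts and could make a binding region look inactive. Mock-incubated portions will run alongside. Enzyme-plus-probe lanes will reveal binding by RNase, and probe-free lanes of treated fragment will reveal co-purified DNA. Each digest will be checked for solubility and remaining RNA. Where it fails, anion exchange or on-column urea washing with refolding, both borrowed from other proteins, will be tried and the checks repeated. Only soluble, RNA-free fragments will be scored as non-binding.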